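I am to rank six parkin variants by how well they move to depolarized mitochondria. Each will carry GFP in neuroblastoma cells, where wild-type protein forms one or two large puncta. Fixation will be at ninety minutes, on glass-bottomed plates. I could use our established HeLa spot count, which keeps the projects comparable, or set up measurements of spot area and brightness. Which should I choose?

What catches my eye is that many small things end up in one body. A method that takes such a body for an individual finds too few individuals, each too big. RNA-loaded magnetic beads clump in water, probably linked by the RNA, and a separator then catches each clump as one large particle, flattering its performance.

My clumps are parkin-coated mitochondria. A variant that recruits half as well might still make one punctum, and I'd call it normal. Counts can miss partial inhibition by a compound in this way, even with well-separated controls. For variants it's only a suspicion, which I can test by giving wild type a submaximal stimulus.

I'll take the second route. I'll sum punctum area in each cell and divide mean punctum brightness by that of the remaining cytoplasm, which also helps with unequal expression. I'll record how many cells lack puncta, and rank the variants once weakly stimulated wild type gives intermediate area and intensity.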